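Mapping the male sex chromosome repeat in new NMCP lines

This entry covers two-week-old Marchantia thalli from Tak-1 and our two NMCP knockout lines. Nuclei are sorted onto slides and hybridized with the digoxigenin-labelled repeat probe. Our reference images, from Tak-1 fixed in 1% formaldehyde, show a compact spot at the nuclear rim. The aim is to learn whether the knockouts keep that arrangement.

The reference images cover only wild type. The same fixation can erase even this abundant repeat's signal in NMCP knockouts.

1. Start every line at 0.1% formaldehyde (125 µL of 16% stock made up to 20 mL), because lighter fixation can restore detection.
2. Run 0.3% and 1% alongside at equal time and temperature, since 0.1% has only qualitative support.
3. Choose one concentration giving intact nuclei and high, similar detection throughout, so that altered nuclei are represented.
4. Confirm that Tak-1 spots remain compact and peripheral, since light fixation could disturb structure.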